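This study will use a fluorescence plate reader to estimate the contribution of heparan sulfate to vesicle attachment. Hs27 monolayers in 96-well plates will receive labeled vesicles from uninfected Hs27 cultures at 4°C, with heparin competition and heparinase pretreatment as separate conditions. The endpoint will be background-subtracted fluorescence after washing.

The analysis will allow for change in either direction. Although heparin partly blocks cold attachment in this system, digesting heparan sulfate from cells or vesicles raises it about 2- to 2.5-fold, so gain maximized on controls could truncate the effect. As results differ among laboratories, we will verify the direction using paired, repeated mock and heparinase wells given equal vesicle doses. One gain will keep all wells unsaturated and accommodate a several-fold rise or a fall. Conclusions about heparan sulfate will rest on the digested-to-mock ratio.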